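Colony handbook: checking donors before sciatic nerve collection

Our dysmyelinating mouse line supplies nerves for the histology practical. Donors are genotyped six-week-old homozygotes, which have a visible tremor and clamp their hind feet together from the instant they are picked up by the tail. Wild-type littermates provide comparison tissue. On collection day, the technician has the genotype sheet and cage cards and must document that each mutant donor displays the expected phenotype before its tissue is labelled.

Use the ordinary brief clasping check for these donors. Extended testing is meant for animals with subtle disease, such as some heterozygotes, whose legs can stay apart for a minute or two before slowly closing. Those animals need six filmed minutes without a break, with angles measured at 1–2 and 4–5 minutes, before anyone records a negative. Our donors close on being picked up, so a short look answers the question.

1. Confirm the animal's identity and that the check is covered by the current protocol. The observation must be traceable to the right tissue.

2. Have a colleague present mutants and littermates in mixed order with the cards covered. The tremor may reveal the genotype, but hiding the records still limits bias.

3. Hold the mouse near the tail base, just above its cage, with its abdomen towards you. This keeps both hindlimbs in sight.

4. Watch for ten seconds, then lower it gently, or sooner if it is distressed. Further hanging adds stress and contributes nothing to detecting a sign that is already visible.

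5. Mark clasping as present when both hindlimbs are drawn in and held. A simple category is adequate because closure in these animals is complete.

6. Check that the littermates splay under the same handling. If they do not, review your grip and the animals' identities.

7. Enter the result, age and duration. Write "no clasping within ten seconds" for animals that stay spread, so that later readers know what was tested.

8. Set aside any supposed homozygote that fails to clasp and repeat its genotyping. Such behaviour is unexpected in this line and could indicate a labelling error.

9. Release the confirmed donors for collection. Record the sign as clasping, since posture alone does not establish what is wrong with the nerves.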